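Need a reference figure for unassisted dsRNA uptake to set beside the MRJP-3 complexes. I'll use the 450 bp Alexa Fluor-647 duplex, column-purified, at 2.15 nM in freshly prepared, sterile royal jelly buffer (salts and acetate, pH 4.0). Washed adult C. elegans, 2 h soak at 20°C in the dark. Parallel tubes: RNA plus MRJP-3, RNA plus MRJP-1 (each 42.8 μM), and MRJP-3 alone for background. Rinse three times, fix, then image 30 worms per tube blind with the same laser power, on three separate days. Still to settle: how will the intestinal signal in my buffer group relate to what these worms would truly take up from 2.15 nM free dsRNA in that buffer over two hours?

Free dsRNA could give too low a reference if it degraded during the soak while protein-bound RNA stayed protected. That would require a substantial fraction to be destroyed within two hours. A 450 bp duplex is chemically very stable at pH 4.0 and 20°C, and it resists common single-strand ribonucleases. The buffer is fresh and sterile, and washing removes most bacteria and their enzymes, so appreciable loss in the bath is unlikely. Any digestion after swallowing is part of what unassisted uptake normally involves.

The label could also misreport the RNA, but Alexa Fluor-647 remains fluorescent at this pH, darkness limits bleaching, and column purification removes free dye. Gut autofluorescence is low in the far red, and the MRJP-3-only tube provides an estimate of it.

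The buffer group's background-subtracted intestinal signal should therefore be a fair relative measure of what these worms take up and retain from 2.15 nM free dsRNA under these conditions. It will probably be faint at that concentration, and it includes any RNA remaining in the lumen, but it is a sound reference for the MRJP-3 and MRJP-1 tubes processed alongside it.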